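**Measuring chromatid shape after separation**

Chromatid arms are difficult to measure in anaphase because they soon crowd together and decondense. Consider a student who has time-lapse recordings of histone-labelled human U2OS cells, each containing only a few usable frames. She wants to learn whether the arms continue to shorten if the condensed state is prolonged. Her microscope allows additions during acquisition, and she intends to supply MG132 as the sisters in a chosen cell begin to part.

Addition must be timed to the cell type's drug lag. Where the lag is long, as in Drosophila S2 cells, one doses many marked metaphases and retains those entering anaphase about 30–60 minutes later. U2OS cells have no such long delay, so the student should proceed as intended. She adds MG132 to 20 µM at onset, or 1–2 minutes before, and leaves it in. Waiting even 1–2 minutes past onset misses the opportunity. She then confirms that chromatids stay separated and condensed, and compares their shapes with those in untreated anaphases.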